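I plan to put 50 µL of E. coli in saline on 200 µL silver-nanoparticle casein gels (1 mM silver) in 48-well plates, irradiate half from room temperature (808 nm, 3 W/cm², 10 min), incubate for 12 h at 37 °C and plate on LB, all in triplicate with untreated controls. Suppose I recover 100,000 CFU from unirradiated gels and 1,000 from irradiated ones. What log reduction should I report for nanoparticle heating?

Your unirradiated gels already account for silver's toxicity in the dark, so the main question is whether the laser could kill without the particles. E. coli absorbs very little at 808 nm, and direct damage generally needs far higher intensities, such as those in optical traps. Water also absorbs weakly, at roughly 2% per centimetre. Your few millimetres of sample would take up roughly 15 mW, giving under about 10 °C of warming in ten minutes even with no heat loss. Casein scattering and the plastic may add a little, but from room temperature you would need to reach around 50 °C or more for this much killing. The laser alone is therefore an unlikely explanation, as an irradiated silver-free gel would confirm.

The 12-hour incubation affects the wording. Survivors may regrow or continue dying, and heating may increase silver release or sensitivity to it. Those are consequences of the treatment, but the count measures their net result and not the immediate thermal kill.

Report log10(100,000/1,000), a 2-log or 99% reduction, for photothermal treatment relative to unirradiated silver gels, measured after 12 hours. Use the untreated controls to report silver's own effect separately.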